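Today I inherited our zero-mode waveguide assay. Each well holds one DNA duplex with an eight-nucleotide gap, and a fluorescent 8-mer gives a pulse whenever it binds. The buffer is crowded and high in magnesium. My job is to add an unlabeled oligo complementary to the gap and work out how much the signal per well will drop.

I should measure pulse width as well as pulse rate, titrating matched and single-mismatch oligos separately from zero to 600 nM. Even lacking a toehold, a match at 100 nM or above can end pulses early, so treating it purely as a plug for vacant gaps could underestimate the drop. Signal follows rate times width. I will fit mean width τ at each concentration C and try 1/τ = 1/τ₀ + kC. Reports from other groups disagree, so I must check our wells. If widths hold steady, blocking alone will do.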